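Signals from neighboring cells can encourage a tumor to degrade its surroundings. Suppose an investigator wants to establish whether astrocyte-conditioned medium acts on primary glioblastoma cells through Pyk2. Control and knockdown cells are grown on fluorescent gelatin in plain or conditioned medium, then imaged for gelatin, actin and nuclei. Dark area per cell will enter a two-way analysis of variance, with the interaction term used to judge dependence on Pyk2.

The interaction is meaningful only if darkness represents digestion. Knockdown cells can tear gelatin that controls leave attached, and if the medium alters that tearing, it can create or conceal an interaction. Before thresholding, inspect raw images from all four groups blind, outlining sharp gaps and their adjoining bright folds. Exclude these from background and degradation measurements, then divide digested area by nuclei in the remaining regions. Report tearing separately, and fit the model with and without exclusion. Appearance is an unvalidated guide, so check that suspected tears persist under metalloprotease inhibition.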